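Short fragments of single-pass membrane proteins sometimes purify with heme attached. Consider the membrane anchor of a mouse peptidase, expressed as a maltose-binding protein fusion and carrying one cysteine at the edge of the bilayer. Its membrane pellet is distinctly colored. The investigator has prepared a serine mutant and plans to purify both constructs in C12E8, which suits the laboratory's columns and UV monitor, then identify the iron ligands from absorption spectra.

Optical convenience does not show that a detergent preserves a heme site. A ligand can be lost during purification without loss of heme, leaving a convincing spectrum that undercounts cysteines. Begin with Triton X-100 and compare a second detergent before making an assignment.

Extract equal portions of membranes for one hour at 4°C with fresh 1% Triton or 2% dodecyl maltoside. Centrifuge at 40,000 × g for 30 minutes. Purify on amylose at 0.1% and 0.2% detergent, respectively, eluting with 10 mM maltose. Scan against matching buffers and measure protein separately, because Triton absorbs at 280 nm.

A split Soret band near 370 and 450 nm suggests two thiolates. One band at 370–385 nm suggests a single thiolate or free hemin. Analyze the mutant in whichever detergent preserves the six-coordinate spectrum, and report both conditions. Support the assignment with gel filtration and electron paramagnetic resonance.

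Detergent sensitivity is sparsely documented, and some fragments tolerate both detergents. C12E8 may also serve, but only after the same comparison.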